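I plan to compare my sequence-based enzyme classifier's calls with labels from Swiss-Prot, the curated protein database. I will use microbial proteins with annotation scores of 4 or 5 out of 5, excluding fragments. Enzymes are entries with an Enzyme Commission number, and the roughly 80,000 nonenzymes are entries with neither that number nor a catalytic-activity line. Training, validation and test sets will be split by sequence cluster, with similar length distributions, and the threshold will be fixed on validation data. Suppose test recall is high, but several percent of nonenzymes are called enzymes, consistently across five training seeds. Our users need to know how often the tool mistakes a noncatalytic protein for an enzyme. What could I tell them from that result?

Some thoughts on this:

Several percent of a test set drawn from 80,000 nonenzymes would probably mean hundreds of proteins, so sampling noise is unlikely to explain the result, even allowing for related sequences. Leakage and shortcuts are also reasonably controlled. Cluster splitting separates close relatives, similar length distributions limit shifts between sets, and fixing the threshold on validation data keeps us from tuning to the test.

The rule defining nonenzymes is harder to trust. It collects noncatalytic proteins, but also enzymes whose activity is unknown or has not been entered in those two fields. An entry can describe a probable hydrolase or transferase yet lack both because its exact reaction is unsettled. The fields are usually filled in together, so requiring both to be absent adds little assurance. Nor does a score of 4 or 5 protect us, since it reflects how richly an entry is annotated, and that can come from information on location, interactions or biological role.

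This could matter at exactly the scale in question. If, for illustration, three percent of our negatives were really enzymes and we detected ninety percent of them, we would record 2.7 percent false positives without miscalling any noncatalytic protein. Agreement across five seeds cannot separate the explanations. Every run would recognise the same unlabelled enzymes, but every run could equally be fooled by the same inactive relatives that retain an enzyme fold.

We could tell users that the tool calls several percent of proteins lacking enzyme annotation enzymes, but that its error rate on truly noncatalytic proteins remains unmeasured. Some hidden enzymes are very likely, so the figure probably overstates that rate, although we cannot say by how much. Before quoting a true error rate, we should have random samples of flagged and unflagged negatives reviewed blind for independent evidence of catalysis, then recalculate with each group weighted by its size. Proteins that remain unresolved should widen the reported range, so users can see how much is still uncertain.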